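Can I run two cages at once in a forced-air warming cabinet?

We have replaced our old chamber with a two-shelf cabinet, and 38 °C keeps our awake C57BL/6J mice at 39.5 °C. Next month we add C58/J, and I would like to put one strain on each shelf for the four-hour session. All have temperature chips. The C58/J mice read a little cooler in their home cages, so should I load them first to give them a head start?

Find a separate setting for C58/J, starting around 33 °C with just two or three animals. They need air roughly five degrees cooler than C57BL/6J to reach the same body temperature. Their low home-cage readings are misleading, and at your present setting you should expect them to pass 40 °C. With one thermostat, the strains will need separate sessions.

The usual guide for C58/J is 33.5 °C where C57BL/6J needs 38.5 °C, but it has a narrow evidence base and your cabinet is different, so check it this way:

1. Scan the chips every five minutes until the numbers settle, then at least three times an hour.
2. Turn up by half a degree to one degree only if the mice have settled too low.
3. Turn down as soon as the warmest is nearing 40 °C.
4. Take out and cool any mouse that is distressed or reaches 40.5 °C, under rules agreed with your vet.

Keep the setting that holds each mouse at 39–40 °C for all four hours, and alternate the strains' session order across days.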